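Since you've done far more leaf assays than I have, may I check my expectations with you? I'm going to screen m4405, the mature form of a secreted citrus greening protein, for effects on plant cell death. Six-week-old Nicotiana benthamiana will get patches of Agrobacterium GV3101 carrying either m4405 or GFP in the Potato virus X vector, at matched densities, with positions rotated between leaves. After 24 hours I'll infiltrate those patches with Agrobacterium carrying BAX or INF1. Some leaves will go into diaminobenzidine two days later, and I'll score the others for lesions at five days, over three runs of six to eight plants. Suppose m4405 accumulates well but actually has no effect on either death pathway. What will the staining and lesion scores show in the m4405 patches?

If m4405 does nothing, I'd expect BAX and INF1 to act unhindered, so let me imagine getting pale, healthy m4405 patches anyway and work out what could have fooled me.

My first suspect is the second infiltration. Tissue already exposed to Agrobacterium can become harder to transform, and an established Potato virus X infection can hinder a second copy of that vector, if the inducers use it. Less BAX or INF1 would then look like protection. But the GFP patches get the same bacteria, virus and head start, so a general block would spare them too and I would see it. A 24-hour gap also normally leaves enough expression for these strong inducers to kill.

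What the GFP control can't see is a difference between the constructs after infiltration. Matched bacterial densities don't guarantee matched viral loads, and a smaller insert may let the virus multiply faster. Could that selectively shut out the inducer? It would have to push expression below the killing threshold across most patches and all three runs, on only a day's lead, while GFP allowed full death. I can imagine a small shift in timing, but sustained protection at five days seems unlikely. I would only pursue it, by checking inducer protein levels, if apparent suppression turned up.

So I expect the m4405 patches to look like the GFP patches. Two days after challenge, both should give brown diaminobenzidine staining from hydrogen peroxide, and by five days both should show collapsed, necrotic tissue with similar lesion frequency and severity. BAX and INF1 may differ from each other in speed and intensity, but m4405 should neither reduce nor increase the response to either.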